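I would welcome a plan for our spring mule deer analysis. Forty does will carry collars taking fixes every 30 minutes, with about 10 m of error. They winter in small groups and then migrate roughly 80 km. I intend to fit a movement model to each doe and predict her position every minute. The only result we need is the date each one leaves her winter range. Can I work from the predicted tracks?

Interpolating mule deer tracks lowers direct contact rates for some pairs, although it raises them for more. When the outcome is how often two deer come within about 10 m, you therefore need to compare raw and interpolated rates for each pair.

Your outcome is a date for one animal, determined by a movement of many kilometres. No contacts are scored, and shifting a predicted position by a few metres has no practical bearing on the day she leaves. Your predicted tracks are suitable.

Remove impossible fixes and fit a continuous-time correlated random walk to each doe. Outline her winter range from her midwinter locations. Define departure in advance as the last exit from that range before sustained travel towards summer range, so that short excursions do not count. Plot her distance from the winter centre over time to confirm the transition, and give a span of dates if a long collar outage covers it. Then take the departure dates directly from the interpolated tracks.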